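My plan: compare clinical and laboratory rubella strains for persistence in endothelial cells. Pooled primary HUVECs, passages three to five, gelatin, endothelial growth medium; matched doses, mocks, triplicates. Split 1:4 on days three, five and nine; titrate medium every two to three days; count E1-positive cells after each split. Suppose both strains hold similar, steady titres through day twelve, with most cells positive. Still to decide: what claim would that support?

Consider what one of your infected cells goes through. It makes virus for three days, is detached, settles on fresh gelatin and has room to divide, then repeats this on days five and nine. Rubella replicates in the cytoplasm, so trypsin leaves the infection inside the cell intact, and daughters can inherit it. Free virus fares worse, losing infectivity over hours at 37°C and being discarded with the medium. Your splits alone dilute the original culture 64-fold, so steady titres at day twelve require continuing production.

Would that cell still be endothelial when you stain it? HUVECs do drift and senesce with prolonged culture, but yours undergo roughly six more doublings and finish at passages six to eight, on gelatin in endothelial medium. They ordinarily keep their identity over that span. To change your interpretation, much of the population would have to convert within twelve days, which is unlikely. CD31 or VE-cadherin staining at the end would document this, but I wouldn't expect a surprise.

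The cell could also have acquired its virus from a neighbour after replating, so E1 staining doesn't show that each lineage has been infected throughout. Reinfection may well contribute, but it is compatible with persistence in a culture. Extensive killing and replacement would be hard to hide, because with most cells positive and repeated 1:4 splits, the infected cultures would thin out conspicuously beside the mocks.

You could claim that both the clinical and laboratory strains establish productive, persistent infection in dividing primary HUVEC cultures for at least twelve days and three passages, with no evident difference in titre. Persistence under these conditions would therefore not be peculiar to the laboratory strain. Keep the claim to that duration and setting, since months of persistence in quiescent vessel endothelium would be a separate question.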